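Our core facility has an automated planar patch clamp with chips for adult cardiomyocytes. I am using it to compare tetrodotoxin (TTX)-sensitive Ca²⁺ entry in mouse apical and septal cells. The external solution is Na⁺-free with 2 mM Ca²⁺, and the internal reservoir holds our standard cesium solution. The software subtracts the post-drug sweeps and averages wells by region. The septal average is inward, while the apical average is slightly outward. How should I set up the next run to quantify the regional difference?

Change the internal solution before collecting more wells. A planar chip dialyzes the cell as a pipette does, and Cs⁺ passes slightly through cardiac Na⁺ channels. Without external Na⁺, its efflux can outweigh Ca²⁺ entry. TTX blocks both, so your software is reporting:

Difference current = inward Ca²⁺ current + outward Cs⁺ current.

An outward apical average can therefore conceal real Ca²⁺ influx.

1. Prepare an internal solution of 150 mM N-methyl-D-glucamine (NMDG), which is impermeant, with 4 mM Mg-ATP and 5 mM EGTA. Bring it to pH 7.3 with HCl, expecting to need nearly equimolar acid. Correct overshoot with Tris base, and exclude Cs⁺, K⁺ and Na⁺ from every ingredient.
2. Make the external solution from 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, at pH 7.4 with HCl. Measure both osmolalities and set the internal one slightly lower.
3. Flush the old cesium from the internal lines. After sealing, wash away any suspension medium or seal enhancer, and allow time for dialysis.
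4. Program a −100 mV holding potential and 5 mV steps from −90 to −25 mV to limit L-type overlap.
5. Repeat in at least 10 µM TTX, subtract, and divide by each cell's capacitance.
6. Review wells individually, because opposite currents cancel in an average. Outward current or a negative reversal potential calls for longer dialysis and a check for drift.
7. Verify that the inward current vanishes when holding at −50 mV but withstands 100 µM Ni²⁺ and 1 µM verapamil.
8. Compare full current–voltage curves obtained with identical solutions.

Expect inward current in both regions, with less at the apex. That expectation rests on limited mouse recordings at room temperature, so confirm it on your instrument by running one preparation with each internal solution. A remaining regional difference would not by itself prove different channel composition.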